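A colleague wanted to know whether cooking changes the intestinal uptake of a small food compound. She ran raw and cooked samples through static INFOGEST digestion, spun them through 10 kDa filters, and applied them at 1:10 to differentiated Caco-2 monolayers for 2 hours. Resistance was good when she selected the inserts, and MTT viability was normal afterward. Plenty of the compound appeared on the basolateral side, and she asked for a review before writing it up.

These values may include leakage. Removing intact enzymes at 10 kDa does not make a digest harmless: at 1:10 it can sharply reduce transepithelial electrical resistance (TEER) without affecting MTT. Her initial resistance reading cannot reveal that.

She should repeat the experiment with 3 kDa filtration, which usually protects the barrier at 1:10. Labs disagree somewhat on this, so she should first pilot both foods and an identically processed water digest.

The preparation starts with centrifugation at 4,500 × g for 10 minutes, followed by 3 kDa ultrafiltration at 4,000 × g for 60 minutes, both at 4°C. She should check compound recovery, filter at 0.22 µm, store at −80°C, and dilute 1:10 in serum-free, phenol red-free DMEM.

She needs TEER immediately before and after exposure, including on medium-only inserts. The treated after/before ratio, divided by the control ratio and multiplied by 100, must reach 80%, as must viability relative to control. Failure calls for more dilution, and 1:5 would need its own test for each food.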